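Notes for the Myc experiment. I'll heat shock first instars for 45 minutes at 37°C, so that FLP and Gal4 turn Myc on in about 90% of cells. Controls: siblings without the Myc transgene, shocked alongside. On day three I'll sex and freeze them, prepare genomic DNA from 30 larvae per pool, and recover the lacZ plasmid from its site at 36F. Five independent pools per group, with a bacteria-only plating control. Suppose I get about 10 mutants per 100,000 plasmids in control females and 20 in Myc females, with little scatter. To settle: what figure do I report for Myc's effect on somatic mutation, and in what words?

Let's write 20 over 10 and ask what else differs between the groups. Heat shock, sex and family background are matched. Myc larvae may contain more DNA, but we divide by recovered plasmids, so yield cancels. Extra replication could generate some of the mutations, so we call this a frequency and make no claim about errors per replication.

Could 36F be peculiar? Both groups carry the same insertion, so its baseline susceptibility is shared. To mislead us, the site would have to respond unusually to Myc, and nothing suggests that. We simply name the site.

What about mutants that predate induction or arise during plasmid rescue? These add to both counts, so they cancel in the difference but shrink the ratio, and plating bacteria alone won't measure them. If rescue contributed a rough 2 per 100,000, we would have 18 over 8, or 2.25. It would take half the control count to reach threefold. Likewise, allowing for 10% uninduced cells gives only about 2.1.

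So we report about twofold, with its confidence interval: “Myc overexpression approximately doubled somatic mutant frequency at the 36F lacZ reporter in female larvae, from about 10 to 20 per 100,000 recovered plasmids, relative to heat-shocked sibling controls.”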